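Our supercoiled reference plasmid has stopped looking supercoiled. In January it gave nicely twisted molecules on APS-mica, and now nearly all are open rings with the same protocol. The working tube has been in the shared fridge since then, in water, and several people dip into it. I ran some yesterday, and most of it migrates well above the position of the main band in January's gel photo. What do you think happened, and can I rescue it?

Your plasmid has almost certainly been nicked. One break in either strand releases the supercoiling, giving open circles that run more slowly. Since the gel and AFM agree, the change is in the tube, and your APS-mica is unlikely to be at fault.

The likeliest cause is a trace of nuclease introduced during shared use, with no EDTA to inhibit it. Months in unbuffered, slightly acidic water can also cause depurination and strand breaks.

To confirm, run about 200 ng beside an untouched stock or fresh prep and a linearized sample on 0.8 to 1% agarose. Stain afterwards, since intercalators alter migration. Nicked circles normally run slowest, with linear DNA in the middle and supercoiled DNA ahead.

I would replace the tube. Your options, from best to worst, are these:

- Thaw a frozen stock if you have one, and check it on a gel first.
- Transform 1 to 10 ng of the old material into DH5α or another endA-deficient strain, since nicked plasmid still transforms well. Prep from a 12 to 16 hour culture, keep alkaline lysis under five minutes without vortexing, and verify by digest. This takes about two days.
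- Gel purify any remaining supercoiled band if you need a few images urgently. Avoid UV, and expect low yield and some fresh nicking.

Ligase alone will not rescue it, because sealing the nicks gives relaxed closed circles. Gyrase can then supercoil them, but not necessarily to the original density, which matters for a reference.

Store the replacement in 10 mM Tris, pH 8, with 0.1 to 1 mM EDTA, as single-use aliquots at −20 or −80 °C, and keep a master stock out of the shared box. Replace the water and dilution buffer too, in case they are contaminated. Supercoiling varies a little with strain and growth conditions, so record a new baseline gel and images before comparing with January's data.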